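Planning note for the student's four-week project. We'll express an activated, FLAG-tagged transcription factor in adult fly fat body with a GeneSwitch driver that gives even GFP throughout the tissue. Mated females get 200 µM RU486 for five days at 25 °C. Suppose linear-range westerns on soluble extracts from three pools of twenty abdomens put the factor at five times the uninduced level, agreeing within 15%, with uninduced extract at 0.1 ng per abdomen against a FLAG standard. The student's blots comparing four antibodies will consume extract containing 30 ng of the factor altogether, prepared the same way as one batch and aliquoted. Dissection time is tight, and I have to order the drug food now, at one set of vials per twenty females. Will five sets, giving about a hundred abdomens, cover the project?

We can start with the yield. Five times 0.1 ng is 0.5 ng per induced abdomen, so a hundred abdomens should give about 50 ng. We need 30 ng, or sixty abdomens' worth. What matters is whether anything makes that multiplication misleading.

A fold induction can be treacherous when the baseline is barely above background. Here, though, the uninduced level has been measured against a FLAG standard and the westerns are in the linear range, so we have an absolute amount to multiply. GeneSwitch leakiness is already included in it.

Would it matter if only some cells accumulated the factor? Even GFP shows where the driver is active, and does not guarantee that a different protein builds up evenly. But the student needs a total mass in pooled extract, and that is exactly what the westerns measured. An abdomen supplies 0.5 ng on average whether it comes from every cell or from a strongly expressing few, so the distribution does not enter our calculation.

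The same measurement already counts reduced feeding on drug food, degradation and any factor left in the pellet, because the project uses the same induction and extraction. Aliquoting avoids repeated thawing, and the 30 ng covers all four antibodies.

What remains is ordinary variation and lost flies. The three pools agree within 15%, and a batch running that much low would give 42.5 ng. If we also lost a fifth of the females to deaths or spoiled dissections, which is a pessimistic allowance, eighty abdomens would still provide 34 ng.

Yes, on these figures we can be confident that about a hundred abdomens will cover the project. We should order the five sets and prepare the batch as planned.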